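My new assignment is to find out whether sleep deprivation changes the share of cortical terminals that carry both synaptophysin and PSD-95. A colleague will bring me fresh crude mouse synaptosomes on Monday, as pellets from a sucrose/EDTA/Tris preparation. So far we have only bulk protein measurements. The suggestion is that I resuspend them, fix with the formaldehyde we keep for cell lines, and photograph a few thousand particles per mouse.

These terminals will be loose in suspension during fixation, and that rules out our usual bottle. Formaldehyde clumps them even at 1% for ten cold minutes followed by glycine, probably because it never quenches completely. Two unrelated particles stuck together would look like the very thing I am counting, and would slip through a filter for big clumps. I will use ethylene glycol bis(succinimidyl succinate), or EGS, whose leftover reactivity glycine ends for good.

Beforehand, I will rinse glass in ethanol, treat it with 1% aminopropyltriethoxysilane for 20 minutes at 60°C, wash it three times in water and dry it. On Monday I will make fresh 100 mM EGS in dry DMSO, as it barely dissolves in water.

Tris would consume the reagent, so I must drain the pellets well before resuspending in ice-cold PBS. After one pass through a 27-gauge needle, I will add stock at 1:50 for 2 mM and incubate for 10 minutes. Then comes 50 mM glycine, pH 7.0, for half an hour at 4°C. The suspension gets an hour on the positive glass, where its negative particles attach unaided. I will follow with two PBS rinses, 10 minutes of 0.05% Triton X-100, blocking and staining with antibodies I have validated after EGS.

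Support for the improved dispersion is only qualitative, so I want to see matching brightfield size distributions for fixed and unfixed aliquots at equal density. I will also plate a dilution series and choose a loading where chance neighbors are rare.

Neither check excludes aggregates that were already there. Pelleting in PBS can leave roughly a tenth of events, or more, as aggregates, and dilution will not separate them. I will avoid extra spins and start immediately. For each group, I will also mix two separately dyed portions before processing. If many particles show both colors, I cannot trust my pairing figures.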